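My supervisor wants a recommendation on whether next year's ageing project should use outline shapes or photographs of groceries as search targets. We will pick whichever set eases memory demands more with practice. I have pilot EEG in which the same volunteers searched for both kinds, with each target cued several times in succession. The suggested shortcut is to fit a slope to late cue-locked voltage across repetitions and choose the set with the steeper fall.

That ranking only works if both slopes describe one component. Shapes usually yield a late positive component that declines. Groceries may yield a negative slow wave that also declines, sending voltage upward. I might reject the photographs for adding load when both responses are subsiding. Pooling the sets could cancel the trends altogether.

I'll therefore identify the wave within each set, with repetitions merged, an averaged-mastoid reference and a 200 ms pre-cue baseline. Traces at Fz, Cz and Pz, plus 475–700 ms topography, should distinguish centroparietal positivity from sustained frontocentral negativity.

Shapes can keep conventional scoring. For groceries, I'll calculate later-minus-first signed mean voltage at Cz in that window, counting a positive value as a reduction if the negativity is confirmed. N2 (200–250 ms) and N400 (350–450 ms) effects stay separate.

Flipping a sign won't make the sets comparable, because the slow wave is not an established load measure. My recommendation should lean on performance and contralateral delay activity, provided our cues were lateralised: contralateral minus ipsilateral at PO7/8 and P7/8, 300–1000 ms, before search onset.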